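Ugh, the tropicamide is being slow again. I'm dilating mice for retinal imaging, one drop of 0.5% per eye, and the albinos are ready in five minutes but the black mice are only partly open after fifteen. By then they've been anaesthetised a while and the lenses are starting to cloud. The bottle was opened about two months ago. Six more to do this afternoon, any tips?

The likeliest cause is iris pigment. Melanin binds tropicamide, so black mice dilate more slowly than albinos. For the remaining six, put the drops in while they're awake, 15 to 20 minutes before anaesthesia, and return them to a dim cage. Repeat the drop after five minutes, and only anaesthetise once the pupil stays wide under a light. You can dose the next mouse while imaging the current one.

If you have it and your protocol allows, add a drop of 2.5% phenylephrine a minute or two after the tropicamide. It works on the dilator muscle, so the combination opens pigmented eyes more fully. Tropicamide at 1% is another option. Keep drops to a few microlitres with a pipette and blot the excess, since a full dropper drop is a substantial systemic dose for a mouse.

The clouding is most likely the reversible opacity that anaesthetised mice get when their eyes dry and cool, particularly under ketamine and xylazine. Put hypromellose gel on both eyes as soon as the mouse is down, add a contact lens if you use them, and keep the animal at 37°C from induction. The eye waiting its turn is the easy one to forget, so keep it well covered. If a lens has already clouded too much, recover the mouse warm and lubricated and image it another day, as it usually clears after waking.

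The bottle is unlikely to be the main problem, given that it still dilates the albinos in five minutes. Two months is past the usual four weeks after opening, though, so use a fresh one if it's handy. If the next black mouse is still only partly dilated after two drops and 20 minutes, give it another ten awake, and do any remaining albinos while you wait.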